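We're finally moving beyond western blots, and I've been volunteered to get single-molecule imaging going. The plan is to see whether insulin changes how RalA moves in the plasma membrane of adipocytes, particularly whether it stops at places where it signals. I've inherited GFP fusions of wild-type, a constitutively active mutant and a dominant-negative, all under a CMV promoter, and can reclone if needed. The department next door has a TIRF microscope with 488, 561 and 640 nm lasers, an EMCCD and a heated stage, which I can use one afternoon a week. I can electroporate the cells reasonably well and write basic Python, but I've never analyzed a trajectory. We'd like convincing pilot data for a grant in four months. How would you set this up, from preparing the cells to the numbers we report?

I'd reclone all three as N-terminal HaloTag fusions under a weak promoter, since GFP bleaches quickly and CMV overexpression can swamp binding sites. Add an effector-binding mutant to test whether stops reflect signaling.

- In month one, clone and confirm insulin activation of Halo-RalA by pull-down. Practice TIRF and TrackMate with the GFP fusions.
- In month two, optimize. Electroporate differentiated adipocytes, replate on collagen-coated glass and allow 24 to 48 hours. Serum-starve for two hours, label with about 100 pM JF646 ligand for 15 minutes and wash, aiming for 0.1 spots/µm².
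- In month three, collect 20 second movies at 20 ms per frame and 37 °C, before and 2, 5 and 10 minutes after 100 nM insulin or vehicle. Aim for 15 cells per condition across three differentiations, prioritizing wild-type. Include fixed cells to define immobility.
- In month four, fit jump distances to two populations in Python. Detect stops starting with a threshold of ten frames within 100 nm, checking false positives against simulated diffusion.

Report the change in slow fraction per cell as your main number, alongside diffusion coefficients, stop frequency and duration, showing each differentiation separately.

Use starved wild-type as your negative control, since the dominant-negative could stop often without signaling by holding on to a slow exchange factor. That may not hold for RalA, so include the mutant in your pull-down and compare its stops with its GTP loading.

Locating signaling needs a second color, such as an exocyst marker, which makes a good grant aim. Blot each batch for phospho-Akt beforehand so unresponsive cells don't cost you an afternoon.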